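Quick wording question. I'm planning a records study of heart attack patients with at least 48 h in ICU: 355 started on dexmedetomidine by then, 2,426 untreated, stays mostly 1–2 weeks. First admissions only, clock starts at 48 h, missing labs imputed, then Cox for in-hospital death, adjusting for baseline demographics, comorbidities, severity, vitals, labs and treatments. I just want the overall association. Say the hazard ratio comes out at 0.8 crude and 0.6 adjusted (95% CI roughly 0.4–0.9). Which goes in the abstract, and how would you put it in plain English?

A Cox model compares death rates among patients still in hospital, and adjustment makes that a comparison between patients with similar recorded baseline characteristics. It fits one ratio for the whole stay, so if the association is stronger early than late, you get roughly an average over the times when deaths occur. That would matter if you wanted the effect on a particular day, but for an overall association across stays of a week or two, it is a suitable summary.

Lead with the adjusted 0.6 and give the crude value alongside it: "Among patients with myocardial infarction who spent at least 48 hours in ICU, early dexmedetomidine was associated with lower subsequent in-hospital mortality (adjusted HR 0.6, 95% CI 0.4–0.9; crude HR 0.8)."

In plain English, I'd say: "After allowing for recorded differences in age, health and other treatment, patients started on dexmedetomidine in the first two days died at about a 40% lower rate over the rest of their stay, with plausible values from about 10% to 60% lower."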